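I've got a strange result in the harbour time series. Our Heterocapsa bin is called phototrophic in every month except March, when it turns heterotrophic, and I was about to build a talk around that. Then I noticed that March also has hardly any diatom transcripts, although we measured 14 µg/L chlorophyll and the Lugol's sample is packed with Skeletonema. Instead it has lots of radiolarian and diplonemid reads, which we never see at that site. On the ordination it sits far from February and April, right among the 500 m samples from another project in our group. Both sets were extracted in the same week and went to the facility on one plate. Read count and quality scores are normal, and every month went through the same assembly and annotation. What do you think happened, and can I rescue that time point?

Your March library was most likely swapped with one of the 500 m samples, during extraction, plating or in the sample sheet. Radiolarians and diplonemids are typical of deep water, and a Skeletonema bloom could hardly vanish from its own RNA. The heterotrophic call probably comes from deep-sea dinoflagellate reads mapping to your Heterocapsa bin, so leave it out of the talk for now.

The quickest check is to map every library from that plate against Skeletonema and your harbour assembly. Ask the other project for their reads today, and get the plate map and index sheet from the facility.

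- If one deep sample is full of Skeletonema and clusters near February and April, you have a simple swap and have probably found your March data. Confirm it against the plate positions, extraction records and sequence variants shared with neighbouring months, then relabel it and document the correction.
- If no library looks like March and yours nearly duplicates one deep sample, that sample was probably loaded twice. You will need a new library from leftover RNA or filter.
- If yours contains both communities, suspect cross-contamination, particularly if the March RNA yield was low. Remake it, since subtracting reads will not give you a trustworthy profile. Ordinary index hopping is far too rare to replace a whole community.

Before paying for a library from stored RNA, test it by RT-qPCR for Skeletonema or diatom rbcL, with April as a comparison, because the mistake may predate that tube. A spare filter is the safer source. If you recover March, rebuild any co-assembly that included the wrong reads and rerun the classification.

If neither the data nor any material survives, show March as missing. You still have consistent phototrophic calls in the other months. Tell the other project either way, as they may be puzzling over a diatom bloom at 500 m.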